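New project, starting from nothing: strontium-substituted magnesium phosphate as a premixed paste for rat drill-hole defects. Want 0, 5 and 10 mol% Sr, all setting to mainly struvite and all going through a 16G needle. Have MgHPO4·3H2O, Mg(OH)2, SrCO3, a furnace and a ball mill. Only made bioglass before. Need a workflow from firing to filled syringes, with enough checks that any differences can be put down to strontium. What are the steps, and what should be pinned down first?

First get the strontium-free paste setting and injecting, then trial 10% before fixing the recipe.

1. Blend MgHPO4·3H2O, Mg(OH)2 and SrCO3 at molar ratios of 2:1:0, 2:0.85:0.15 and 2:0.70:0.30.
2. Sinter at 1050 °C for five hours, without melting or quenching.
3. Check XRD, since strontium may form separate phosphates.
4. Mill to matched median sizes around 10 to 20 µm, sieve below 63 µm and dry. Finer powder can give dittmarite, the monohydrate, instead of struvite, probably by restricting water entry.
5. Mix roughly 3:1 by weight with finely ground diammonium phosphate, then add anhydrous glycerol, starting near 0.4 g per gram. If injection is difficult, mill up to a quarter of each group's magnesium phosphate to 3 to 4 µm, sacrificing some struvite.
6. Fill syringes and seal with desiccant.

Across three independent batches each, compare 16G extrusion, washout, setting at 37 °C, struvite and dittmarite fractions and strontium release. Recheck after gamma sterilisation, and avoid autoclaving, which decomposes the salt.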